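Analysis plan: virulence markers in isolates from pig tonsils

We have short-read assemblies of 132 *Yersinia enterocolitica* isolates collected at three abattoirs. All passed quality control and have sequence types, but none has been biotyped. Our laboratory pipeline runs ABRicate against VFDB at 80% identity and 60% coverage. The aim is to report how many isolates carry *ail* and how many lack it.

A presence table arises by aligning each assembly to stored reference genes and discarding matches below the thresholds. A blank therefore means only that nothing matched well enough. At our settings, the screen can miss *ail* in every *Y. enterocolitica* carrier while finding other virulence genes. The likely cause, not directly tested, is a divergent reference from another species.

Before scoring any isolate as negative, we will run a known *ail*-positive biotype 4 genome with identical settings. If it gives no hit, we will discard the screen's *ail* negatives. *Y. pseudotuberculosis* cannot serve as this control, because its gene can be detected while ours is missed.

We will then complete these steps:

1. We will record which species supplied the installed reference.
2. We will annotate all assemblies with Bakta and align candidates to *Y. enterocolitica* Ail, excluding relatives such as OmpX with cutoffs that separate known carriers from non-carriers.
3. We will re-examine negatives that carry *ystA* or virulence plasmid genes.

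Carriage remains "undetermined" until these checks pass. The final count will be accompanied by methods, database version, thresholds and control results.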